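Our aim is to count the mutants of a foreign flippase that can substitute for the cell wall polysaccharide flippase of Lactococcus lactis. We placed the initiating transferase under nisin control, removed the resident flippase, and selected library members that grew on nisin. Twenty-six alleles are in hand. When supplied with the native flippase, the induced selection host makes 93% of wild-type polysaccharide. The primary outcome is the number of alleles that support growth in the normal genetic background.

Reporting every repeatable rescue as a working replacement could inflate the count severalfold. The seven-point shortfall describes cells with an efficient flippase and does not measure the additional stress on a poor one. We will allow for a majority failing, though no general rate is established.

We will first exclude nonproducers and retransform the rest. Polymer per cell mass, colony size and morphology will be compared with wild type and with the selection host carrying native flippase.

The deciding assay will use a host with native transferase regulation and an ectopic, inducible native flippase. Every allele will enter the native flippase locus, with promoter and ribosome-binding site intact, under continuous induction to avoid enriching suppressors. Dilution series will give colony sizes and the ratio of counts without inducer to counts with it. Native and unmutated foreign flippases will define success and failure. Passing alleles must also sustain growth and polymer synthesis once the ectopic gene is deleted.

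That total will be the primary outcome, with selection-host rescue tabulated separately.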